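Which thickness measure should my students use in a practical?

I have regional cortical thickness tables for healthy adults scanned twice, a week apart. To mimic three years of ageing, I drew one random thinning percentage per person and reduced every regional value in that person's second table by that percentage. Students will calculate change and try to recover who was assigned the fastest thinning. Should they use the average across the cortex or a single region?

Most people would reach for the cortical average, and here that is right. In real ageing, regions thin at partly different rates within a person, so averaging removes true slope variance along with error, leaving the mean about as reliable as a typical region. You, however, applied one percentage to all of a person's regions. Averaging preserves that signal completely while cancelling the error that regions do not share. Have students average each table, calculate the percentage change between the two means, and rank people by it.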